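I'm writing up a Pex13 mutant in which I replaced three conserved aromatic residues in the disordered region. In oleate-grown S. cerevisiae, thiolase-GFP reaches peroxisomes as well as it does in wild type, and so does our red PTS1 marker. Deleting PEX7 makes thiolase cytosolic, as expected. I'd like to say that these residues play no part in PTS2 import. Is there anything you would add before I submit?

Yes, repeat the comparison with Pex7 made scarce. Yeast can import normally on roughly a tenth of its usual supply, so your mutant could strand much of its Pex7 and still deliver thiolase. Your knockout only shows that some is needed.

Put a tetracycline-responsive riboswitch directly ahead of the PEX7 start codon in both backgrounds. Grow these alongside your existing strains in rich medium containing 2% glycerol, 0.1% oleate and 250 µM tetracycline for 16 hours at 30 °C. Using a single C-terminal epitope that you have checked for function, confirm that Pex7 falls about tenfold in both. Back off if wild-type import suffers. Then compare peroxisome-to-cytosol ratios. If only mutant thiolase import drops, write that the residues are required when Pex7 is limiting.

Also look for stranded carrier at native expression. Clear lysates at 2,000g, spin at 20,000g, and blot pellet against total. Extra pelleted Pex7 suggests failed return, especially if it vanishes without Pex18 and Pex21 but largely survives loss of the PTS1 receptors.

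For now, your data leave a role open.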